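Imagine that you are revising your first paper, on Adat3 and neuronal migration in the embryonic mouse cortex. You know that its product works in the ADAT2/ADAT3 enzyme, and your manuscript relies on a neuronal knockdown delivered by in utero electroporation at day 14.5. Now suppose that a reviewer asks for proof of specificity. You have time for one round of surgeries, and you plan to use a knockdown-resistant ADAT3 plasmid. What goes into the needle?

Most of you would mix the knockdown with resistant ADAT3 and stop there. Your upper cortical plate would still be missing about a fifth of its labelled neurons, and your reviewer would say "off-target." That verdict would be wrong. These neurons are misplaced because they have lost the enzyme's catalytic activity. ADAT3 by itself probably finds too little ADAT2 to rebuild it. Give them both proteins and they migrate normally.

So put active ADAT2 in the needle too, with each subunit under a neuronal promoter. Dose matters, so try a few ADAT3 concentrations with the partner present, around 0.75 µg/µl for a DCX-promoter plasmid.

Now for the comparisons. You need a non-targeting control, and you need the knockdown with empty vector, with each subunit separately and with the two together. Give other embryos ADAT2 or the pair without knockdown, to catch overexpression effects. Count four days later, before birth, while a delay is still visible.

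Spend your one round on that design, and answer the reviewer with the two-subunit group.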